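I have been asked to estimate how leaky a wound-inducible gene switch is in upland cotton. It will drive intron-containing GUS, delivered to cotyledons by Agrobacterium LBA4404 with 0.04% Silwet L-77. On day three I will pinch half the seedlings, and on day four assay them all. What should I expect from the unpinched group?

The intron disposes of the obvious worry, GUS made by bacteria. But my resting tissue will already have been handled, and cells respond to preparation as readily as to treatment. Washing astrocytes into serum-free saline, for instance, lifts one genotype's calcium responses to match another's, probably through loss of lipoproteins.

Inoculation could similarly lift my unpinched group towards the pinched one. I expect exaggerated leakiness, and might reject a good switch.

In cotton cotyledons, LBA4404 gives roughly ten times GV3101's signal and four times EHA105's, so it suits faint reporters. But it and Silwet both increase wound-responsive transcription. I'll use the compromise, EHA105 with 0.01% Tween 20. Even that causes some stress, so I'll compare the wound marker GhWRKY40 with uninoculated seedlings and treat my leak estimate as a likely upper limit.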